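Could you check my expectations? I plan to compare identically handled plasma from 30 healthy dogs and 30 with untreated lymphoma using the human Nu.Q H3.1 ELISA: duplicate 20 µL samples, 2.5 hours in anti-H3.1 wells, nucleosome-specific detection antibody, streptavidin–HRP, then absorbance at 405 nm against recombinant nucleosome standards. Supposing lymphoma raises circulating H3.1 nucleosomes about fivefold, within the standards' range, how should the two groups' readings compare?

The lymphoma group should read clearly higher, with concentrations interpolated from the standard curve averaging about five times those of the healthy dogs.

With a human kit, the natural question is whether its antibodies recognise the canine target. That would fail only if the relevant epitopes differed between species, and histones are among the most conserved proteins known. H3.1 has the same amino acid sequence in dogs and humans, so the capture antibody has the same target to bind. The nucleosome structure recognised by the detection antibody is likewise conserved. Canine nucleosomes should therefore form the sandwich just as human ones do, and the recombinant standards are a suitable calibrator. Both groups are also the same species and handled identically, so a modest proportional difference in recovery between plasma and standards would cancel in their ratio.

The fivefold difference applies to calculated concentrations. Raw absorbance at 405 nm may rise by less, because it includes background and the curve flattens towards the top. Fit the standards, typically with a four-parameter logistic curve, average each dog's duplicates, and compare the 30 values in each group.

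Individual dogs will vary, and the lymphoma values will probably be right-skewed, with some overlapping the healthy range. Medians with a Mann–Whitney test, or a comparison of log concentrations, will suit those data, and 30 dogs per group should comfortably reveal a shift of this size.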